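A malaria researcher would naturally assume that an engineered parasite is normal while it receives the drug that keeps a transport protein switched on. It grows well, after all. Yet its transport can already be poor, possibly because expression is incomplete. Withdrawing the drug then changes little, and the protein seems unimportant.

A fly geneticist makes a similar assumption about inactive tetanus toxin, the control for silencing neurons. But larvae carrying it can be less attracted to pheromone, perhaps through indirect toxicity, so the measured deficit is too small. In both fields, the reference has already travelled part of the way toward the treatment.

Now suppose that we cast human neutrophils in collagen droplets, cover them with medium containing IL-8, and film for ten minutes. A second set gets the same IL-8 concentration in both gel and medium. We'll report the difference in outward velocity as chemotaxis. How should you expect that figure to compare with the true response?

Ask whether our reference has also made part of the journey. Like the drug-fed parasites and the control larvae, it is treated, and whatever it shares with the test gets cancelled. Cells in such droplets can drift slightly outward. Collagen may adsorb IL-8 and leave a weak gradient, though the evidence is thin. Expect the figure to err low, especially for a weak response.

Equal additions, then, cannot define zero chemotaxis. Use those droplets to measure how much IL-8 raises speed, and report their drift separately. For direction, subtract the outward velocity of IL-8-free droplets, which should be near zero. Then put IL-8 in the gel alone and look for inward movement, without expecting it to be equally large.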